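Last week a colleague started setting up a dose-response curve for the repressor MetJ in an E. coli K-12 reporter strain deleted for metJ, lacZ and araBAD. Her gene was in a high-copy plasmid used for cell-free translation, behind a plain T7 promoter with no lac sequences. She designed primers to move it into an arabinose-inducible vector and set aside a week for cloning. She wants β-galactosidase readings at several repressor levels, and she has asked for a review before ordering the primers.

Her plan is sound, and she should order the primers.

Subcloning is sometimes avoidable. A high-copy T7lac plasmid can give modest, IPTG-adjustable expression even in a host without T7 RNA polymerase, possibly because host polymerase transcribes through the LacI-controlled operator. The evidence is narrow, but with such a plasmid it is worth blotting a low-micromolar IPTG series before building anything.

Her plasmid, however, has a plain T7 promoter and no lac operator. IPTG has no repression to relieve there, so any background expression would be a leak that she could not adjust. A dose-response curve needs a regulated promoter that the host recognizes. She should proceed as follows.

1. Confirm that the new vector's origin and resistance marker are compatible with the reporter strain.
2. Clone metJ behind the arabinose promoter with a suitable ribosome-binding site, and sequence the insert and junctions.
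3. Transform the construct and the empty vector separately into the reporter strain.
4. Grow independent colonies in a defined glycerol medium, since glucose represses this promoter. Keep methionine constant, because it affects the supply of MetJ's corepressor.
5. Induce with a broad arabinose series, including an uninduced culture, and treat the empty-vector strain identically.
6. Harvest at one density, such as OD600 0.6, and split each culture between the enzyme assay and an immunoblot normalized to total protein.
7. Plot reporter activity against measured MetJ, using the empty vector as the protein-free reference.

At intermediate arabinose doses, cells can split into induced and uninduced groups, so she should describe the curve as a population average. The week of cloning is justified.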